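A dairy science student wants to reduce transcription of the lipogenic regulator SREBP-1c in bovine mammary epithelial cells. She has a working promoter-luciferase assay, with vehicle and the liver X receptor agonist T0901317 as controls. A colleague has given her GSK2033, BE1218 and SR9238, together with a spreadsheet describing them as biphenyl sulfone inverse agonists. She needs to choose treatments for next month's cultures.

Most people would first put all three into one inhibitor group.

**Why might that fail?**

Neither label nor scaffold fixes the direction at a promoter. BE1218 can partially activate an astrocytoma ABCA1 reporter that GSK2033 and SR9238 suppress, and it can activate a hepatic lipogenic reporter too. This evidence is limited to tumour lines and conflicts with earlier reports, so bovine cells need their own test.

**How should she choose?**

She should run concentration curves with her own promoter, cells and medium, beginning at or below 1 µM. Each response is 100 × (compound − vehicle)/(T0901317 maximum − vehicle). Compounds that are negative beyond replicate error at her working dose are suppressors, while positive ones are inducers and belong elsewhere. Endogenous transcripts and viability should confirm the choice.

**Could a receptor assay replace those curves?**

It could not. Recruitment of the coactivator SRC1 to LXRβ supports an activating role, but full recruitment can accompany partial induction. LXRβ potency also does not reliably predict lipogenic activity, so her cells must decide.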